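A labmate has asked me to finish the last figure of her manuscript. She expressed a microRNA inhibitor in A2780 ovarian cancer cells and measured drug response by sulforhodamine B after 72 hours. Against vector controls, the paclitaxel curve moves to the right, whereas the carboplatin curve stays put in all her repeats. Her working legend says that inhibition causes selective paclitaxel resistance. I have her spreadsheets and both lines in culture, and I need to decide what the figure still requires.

The word "selective" depends on carboplatin having had time to reveal a difference. Its adducts form slowly, and injured cells may linger for days, adding protein to the well. That is the likely, unproven reason why curves can overlap early despite resistance on the order of tenfold. Her consistent repeats would all carry the same bias, and paclitaxel runs on its own clock. Above all, this figure needs a longer exposure.

First, I'll set up inhibitor and vector cells for 72 and 120 hours of carboplatin in parallel, on at least three independent occasions.

Second, I'll try 2,500 to 5,000 cells per well in 96-well plates, choosing a density at which untreated wells still grow on day five. One extra plate gets fixed at dosing.

Third, I'll add lower concentrations, expecting the IC50 values to drop.

Fourth, I'll normalize each line to its own untreated wells at each time and calculate IC50(inhibitor)/IC50(vector). Confidence intervals will come from the per-experiment log ratios.

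Fifth, unequal growth could mimic late resistance, so I'll compare GR = 2^[log(T/T0)/log(U/T0)] − 1, with T the treated signal, U the untreated signal and T0 the signal at dosing.

Sixth, if the ratio moves with time, I'll blot for cleaved PARP and caspase-3 at 120 hours and test lasting survival by colony formation after washout. Wells washed at 72 hours and read at 120 will help separate extra exposure from extra waiting.

I shouldn't promise her a hidden effect. The evidence is slim, five days is no universal threshold, and some carboplatin resistance is plain by day three. If the late curves overlap too, we'll report no detectable effect across the durations tested. Every ratio will carry its exposure time, and for now the legend will say, "Carboplatin response did not detectably differ at 72 hours; longer exposures have not been tested."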